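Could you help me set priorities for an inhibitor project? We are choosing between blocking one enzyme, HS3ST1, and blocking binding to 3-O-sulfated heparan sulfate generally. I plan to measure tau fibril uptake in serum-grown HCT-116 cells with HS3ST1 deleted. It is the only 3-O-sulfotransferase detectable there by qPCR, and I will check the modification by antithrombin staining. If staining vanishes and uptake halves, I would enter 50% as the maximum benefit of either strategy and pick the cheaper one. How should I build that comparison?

Don't give both strategies the same ceiling. In HCT-116 cells, this knockout takes antithrombin staining to background while most of the 3-O-sulfated heparan sulfate measurable by mass spectrometry stays. We can't yet say whether that material helps fibrils enter, so your experiment sets no upper limit for a general blocker.

Find out what your clone has lost using liquid chromatography-tandem mass spectrometry (LC-MS/MS).

1. Collect about four million cells each of wild type and knockout. Take a medium-only blank through every step too.
2. Treat with pronase E, at 10 mg per g protein, for 24 hours at 55 °C. Heat for 10 minutes at 100 °C and centrifuge.
3. Spike the supernatant with a recovery standard, purify it by DEAE anion exchange and desalt.
4. Add carbon-13-labeled standards for several 3-O-sulfated structures. You will only learn about those in your panel.
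5. Digest for 5 hours at 37 °C in 100 μL, with 1.25 μL heparinase I and 2.5 μL heparinase II, each at 1.2 U/ml.
6. Add carbon-13-labeled disaccharide standards and label with 2-aminoacridone. Quantify the disaccharides and 3-O-sulfated tetrasaccharides against their standards.

Read the blank first. If it has signal, track down the source and rerun, trying washed or serum-free cells to begin with. If it is clean and the knockout retains structures, claim the loss of only those that dropped. If only wild type contains them and recovery is good, you can call the panel depleted.

The enzyme is still a real contributor. In HCT-116 cells, its loss roughly halves tau fibril uptake, which active HS3ST1 restores and inactive HS3ST1 does not. Confirm that in your clone by comparing both forms with mock transfection.

Enter the rescued fraction as the contribution of HS3ST1 products, leave the general blocker's ceiling open, and do not choose on cost alone.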